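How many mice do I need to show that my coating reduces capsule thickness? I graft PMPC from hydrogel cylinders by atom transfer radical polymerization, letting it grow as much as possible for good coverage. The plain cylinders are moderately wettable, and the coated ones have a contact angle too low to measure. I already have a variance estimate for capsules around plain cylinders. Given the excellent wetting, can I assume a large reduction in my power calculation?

Angles that low often come from brushes grown micrometres thick, which can roughen a gel and make fibrosis far worse. Your assumed effect could have the wrong sign. Before counting mice, compare coated and plain cylinders by profilometry. If roughness has jumped, regraft with sacrificial initiator, setting conversion × [monomer]/[free initiator] near ten. Look for surface phosphorus and no extra roughness, and expect nearly unchanged wetting. Short brushes can prevent encapsulation, but the evidence is limited, so power a two-sided test for the smallest difference that would matter biologically.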